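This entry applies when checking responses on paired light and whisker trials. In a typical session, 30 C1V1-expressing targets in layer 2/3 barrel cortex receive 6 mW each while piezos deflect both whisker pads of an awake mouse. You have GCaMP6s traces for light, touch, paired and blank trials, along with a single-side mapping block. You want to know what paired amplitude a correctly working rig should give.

**Sort the targets first.** Use the mapping block to separate well-driven, contralateral-preferring cells from untuned and ipsilateral-preferring cells. The latter classes usually dominate, so a pooled mean can make every target seem suppressed.

**Calculate the deficit.** For each class, add the light-only and touch-only means and subtract the paired mean.

**Compare it with the right expectation.** Well-driven cells should have a deficit near zero. Separate responses of 0.32 and 0.22 ΔF/F predict 0.54, with no deduction for inhibition. The other classes should lose around 0.1, because the net suppression recruited by touch falls on them. A touch-silent group giving 0.32 to light may therefore give only 0.22 on paired trials with nothing wrong in the rig.

**Investigate departures.** Plot deficit against whisker responsiveness and look for a decline towards zero. If the best-driven cells also fall well short, recheck their classification and beam alignment. These expectations have limited support, so establish your own baseline after changing indicator, power or timing. Avoid normalising to untargeted neighbours, whose touch responses can drop by about a fifth during photostimulation.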